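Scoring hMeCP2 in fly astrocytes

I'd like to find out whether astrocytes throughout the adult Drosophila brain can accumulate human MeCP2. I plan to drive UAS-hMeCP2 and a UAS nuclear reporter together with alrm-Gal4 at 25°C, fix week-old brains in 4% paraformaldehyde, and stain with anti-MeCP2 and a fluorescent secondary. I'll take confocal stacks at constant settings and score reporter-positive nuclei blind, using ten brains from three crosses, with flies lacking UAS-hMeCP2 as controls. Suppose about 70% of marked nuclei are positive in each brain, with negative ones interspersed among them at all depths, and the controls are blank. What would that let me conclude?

You could conclude that most alrm-Gal4-marked astrocytes, at all depths of the adult brain, can accumulate human MeCP2 in their nuclei. Accumulation is not uniform, since about 30% have no detectable protein under these conditions.

The blank controls show that the signal depends on the hMeCP2 transgene, so it is not cross-reaction with a fly protein. The nuclear reporter identifies astrocytes independently of the stain and shows that Gal4 has been active in the negative cells too. Blind scoring at constant settings, with the same proportion in ten brains from three crosses, makes an accident of one preparation unlikely.

The natural worry with a whole brain is that the antibody failed to reach some nuclei. That would produce a positive outer layer and a negative interior, or contiguous unstained patches. Loss of light with depth would give a similar gradient. Your negative nuclei sit among positive ones at every depth, so antibody and light are evidently reaching those places. Neither effect explains this pattern, and the 70% is a fair estimate of the fraction with detectable protein.

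A negative nucleus is one that falls below your detection threshold, which does not establish that the cell is incapable of accumulating MeCP2. Cells can differ in how strongly they express a given UAS insertion or how quickly they turn over its product, and this experiment does not distinguish those causes. You do not need to distinguish them to answer your question, because the positive cells directly demonstrate the capacity you are asking about.

A suitable statement would be that, in week-old flies raised at 25°C, hMeCP2 accumulates detectably in about 70% of alrm-Gal4-labelled astrocyte nuclei, with positive and negative cells intermingled throughout the depth of the brain.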